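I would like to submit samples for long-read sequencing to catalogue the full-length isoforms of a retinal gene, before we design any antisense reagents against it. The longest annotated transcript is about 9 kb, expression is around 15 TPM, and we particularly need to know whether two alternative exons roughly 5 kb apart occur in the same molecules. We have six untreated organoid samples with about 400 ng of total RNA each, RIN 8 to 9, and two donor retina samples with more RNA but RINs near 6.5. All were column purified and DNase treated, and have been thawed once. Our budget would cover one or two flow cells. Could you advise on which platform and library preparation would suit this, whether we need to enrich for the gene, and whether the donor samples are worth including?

I would use targeted, barcoded cDNA sequencing on Oxford Nanopore PromethION, and yes, enrich. At 15 TPM, 50 million untargeted reads would give at most roughly 750 from your gene across all samples, and few would span 9 kb.

For the catalogue, make oligo-dT-primed, template-switched cDNA from about 200 ng per organoid sample, amplify with long extensions and minimal cycles, and capture with probes across all known exons. Ask the facility to preserve long fragments and omit the usual shearing.

Use the second flow cell for exon linkage, since capture still favours shorter molecules. Reverse transcribe about 100 ng with a gene-specific primer and a processive enzyme, then amplify from constitutive exons flanking both alternative exons. Use about 20 to 25 cycles and duplicate reactions, because PCR chimeras can create false combinations. Unique molecular identifiers help with counting, and a mixture of two known templates will measure the chimera rate. If you can afford only one cell, prioritise these amplicons and add a first-to-last-exon amplicon, accepting that you will miss alternative ends.

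PacBio HiFi is a good alternative if accuracy at novel splice sites matters more than depth. Direct RNA sequencing needs more material than you have.

Include both donors in the linkage assay, since organoids may splice immaturely. Check that they yield the long product first, and don't interpret missing full-length isoforms as biological absence.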